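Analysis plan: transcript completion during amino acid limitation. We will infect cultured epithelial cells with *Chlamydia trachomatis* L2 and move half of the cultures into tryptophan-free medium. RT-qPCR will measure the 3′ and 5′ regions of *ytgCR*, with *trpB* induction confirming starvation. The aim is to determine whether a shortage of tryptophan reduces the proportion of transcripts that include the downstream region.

We will compare three conditions in one cell line on one schedule: replete medium, tryptophan-free medium, and tryptophan-free medium containing 120 µM indolmycin. The third is necessary because withdrawal induces *trpRBA* without lowering the *ytgCR* 3′:5′ ratio, whereas indolmycin and interferon-gamma both lower it. Induction of *trpB* therefore cannot validate a negative result.

Each ratio will be expressed relative to replete cultures. If both treatments lower it, medium alone will suffice. If neither does, we will troubleshoot before concluding anything. If only indolmycin does, all subsequent polarity experiments will include the drug.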